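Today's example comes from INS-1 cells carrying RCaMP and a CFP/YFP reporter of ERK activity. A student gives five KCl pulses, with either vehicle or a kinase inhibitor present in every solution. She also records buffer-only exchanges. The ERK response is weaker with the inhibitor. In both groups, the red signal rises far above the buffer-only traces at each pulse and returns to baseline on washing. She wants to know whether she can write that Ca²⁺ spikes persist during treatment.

The usual approach is to read the answer straight from the red trace, and its flaw is that small spikes can leave that trace flat. An early RCaMP is half occupied at around 1 μM Ca²⁺, so a rise of a hundred nanomolar from rest may barely register. When a drug weakens Ca²⁺ entry and the red response vanishes, you cannot tell small spikes from none. You then need a high-affinity indicator such as YC-Nano50, imaged with RCaMP in sister cells that lack the CFP/YFP reporter.

Now look at what our student has. Her treated cells give a clear red response at every pulse. The spikes are above the detection limit in both conditions, so a second indicator is unnecessary. She can analyze the recordings she already has.

First, she outlines each cell and subtracts the background from its red intensity. Second, she divides by the mean intensity before the first pulse, which gives F/F₀. Third, she processes the buffer-only exchanges in the same way, to see how much signal comes from changing the solution. Fourth, she counts a spike wherever a rise exceeds that level, coincides with a pulse, and reverses on washing. She uses the same rule for vehicle and inhibitor. Finally, she summarizes the fraction of pulses answered in each dish and shows the red traces beside the ERK traces.

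So yes, she can write that KCl-evoked Ca²⁺ spikes persist under the inhibitor. She can also say that they were measured in the very cells whose ERK response weakened.

Notice how far that sentence goes. It says that spikes occur. Whether they keep their size or duration is a separate question, and counting them does not answer it. Nor does it tell her which target of the inhibitor accounts for the ERK effect. For the question she asked, though, RCaMP has done the job.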